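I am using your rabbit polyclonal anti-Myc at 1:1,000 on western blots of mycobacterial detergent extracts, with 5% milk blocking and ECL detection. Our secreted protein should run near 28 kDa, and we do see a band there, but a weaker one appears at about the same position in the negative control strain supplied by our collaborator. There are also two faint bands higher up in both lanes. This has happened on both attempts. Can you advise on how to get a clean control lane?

The likeliest cause is the polyclonal recognizing a mycobacterial protein near 28 kDa, since the upper bands already show some nonspecific binding. First, though, ask your collaborator exactly what the control is. If it is a secretion mutant that still expresses the tagged protein, the weak band could be real Myc signal from leakage or residual export.

One gel should separate the possibilities. Run your sample, their control and an untagged parental strain at equal loading, with empty lanes between them. Duplicate the set and probe the second half with secondary antibody alone.

- If the parent shows the band only with primary, it is cross-reactivity. Try 1:3,000 and 1:5,000 overnight at 4 °C in 5% milk/TBST, halve the load, and wash four times for 10 minutes in TBS with 0.1% Tween 20.
- If the parent is clean but their control is not, suspect tagged protein in that strain. Restreak it and check single colonies by PCR for the construct. If it is meant to carry the tag, probe the extract for a cytosolic marker such as RNA polymerase to assess lysis.
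- If the band disappears once the lanes are spaced, it was probably spillover, so keep the gap.
- If it appears without primary, dilute the secondary further or use a cross-adsorbed one.

For stubborn cross-reactivity, preadsorb the diluted antibody overnight at 4 °C against a blocked membrane coated with extract from the untagged parent, then use that solution on your blot. A longer run on a 12 to 15% gel may also separate the two proteins. If neither works, switch to a monoclonal such as 9B11 or 9E10.

The two upper bands are harmless if they are equal across strains. Keep the sample and control on the same membrane at the same unsaturated exposure, and hold off quantifying the 28 kDa band until you know what lies beneath it.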